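Can a steady average conceal a drastic change? In a suspension of drug nanocrystals, it can. A few large needles may grow, probably fed by dissolving fine particles, while light scattering mostly reports the small majority and may miss the needles entirely. Whenever a figure summarises a mixed population, it may say little about how different one fraction is.

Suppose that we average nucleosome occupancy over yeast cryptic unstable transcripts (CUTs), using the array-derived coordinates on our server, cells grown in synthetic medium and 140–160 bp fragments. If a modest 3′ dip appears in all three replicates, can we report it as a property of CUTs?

This curve also summarises a population, and every replicate uses the same one. Doubtful entries correspond to the needles, except that they are fully counted, so their feature emerges diluted and seems to belong to everyone. Expect about a fifth of array-defined CUTs to lack confirmed stabilisation when the nuclease Rrp6 is removed. They supply most of the dip, probably because they include stable transcripts. Before reporting it, do the following.

1. Obtain replicated, strand-specific RNA-seq from wild-type and rrp6Δ cells in our medium.
2. Normalise per ten million mapped reads, average replicates, and compute (mutant + 1)/(wild type + 1) per nucleotide.
3. Confirm entries with sustained ratios of roughly two or more, leaving poorly covered ones undecided.
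4. Plot full, confirmed and unconfirmed sets separately.
5. If the dip is concentrated in unconfirmed entries, do not attribute it to CUTs. If confirmed entries retain it, examine neighbouring genes and nuclease bias.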